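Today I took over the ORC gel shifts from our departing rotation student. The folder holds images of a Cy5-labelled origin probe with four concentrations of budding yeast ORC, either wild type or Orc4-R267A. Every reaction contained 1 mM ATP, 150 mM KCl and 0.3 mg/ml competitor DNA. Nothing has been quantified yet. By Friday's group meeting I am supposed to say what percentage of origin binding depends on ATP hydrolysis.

Simply subtracting mutant from wild type could have me announcing that most binding needs hydrolysis, when little or none may. Under these conditions R267A binds about like nucleotide-free ORC, at around a seventh of the ATP-stimulated level. Its normal footprint at low salt and low competitor is no guarantee here.

The folder is missing the condition I need most, which is wild type with ATPγS. Tomorrow I will choose a subsaturating concentration and give both proteins ATP, ATPγS or no nucleotide, clearing that last mix with apyrase before adding protein. An Orc1 Walker A complex and a disrupted-site probe will serve as controls. I will keep incubations short, as ATPγS does turn over slowly.

For each lane, I will divide the single-ORC signal by itself plus free probe. Friday's estimate will be 100 × (1 − wild-type binding in ATPγS/wild-type binding in ATP), taken within one gel, and it should be small.

The mutant's ratio with and without ATP gets its own slide. Evidence for its defect covers just one origin, so that ratio will check ours.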